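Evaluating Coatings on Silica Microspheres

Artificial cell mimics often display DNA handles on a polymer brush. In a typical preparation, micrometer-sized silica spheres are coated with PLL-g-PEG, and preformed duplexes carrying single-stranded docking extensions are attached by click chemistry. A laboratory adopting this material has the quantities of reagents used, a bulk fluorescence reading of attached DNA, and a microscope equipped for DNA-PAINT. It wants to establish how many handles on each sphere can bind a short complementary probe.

Accessible handles must be counted through their binding activity. Bulk fluorescence includes buried strands, while capacity and packing calculations describe only what might fit. The difference can be enormous. Streptavidin beads saturated with biotinylated linker and then hybridized with docking strands can offer hundreds of sites per 1 μm bead, about a thousandth of nominal capacity. Clicked duplexes on PLL-g-PEG can come close to expectations, but evidence is limited, and neither outcome should be presumed for a new material.

Image the full sphere using inclined (HILO) illumination and astigmatic detection, since TIRF samples only the contact region. Select concentration c and duration t to bring the visits per site, n = k_on × c × t, close to one. With an on-rate of 10⁶ M⁻¹ s⁻¹, a suitable start is 500 pM for 30 minutes at 100 ms per frame. Overlapping spots call for less imager.

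Locate spheres by autofluorescence, if it is detectable, and delimit each localization cloud with DBSCAN. Omit distorted clouds and state the proportion of spheres indistinguishable from background. Combine detections from successive frames into events, dividing groups that lie farther apart than the mean lateral uncertainty. Whole-sphere qPAINT dark times are unsuitable when several probes bind at once.

The event total E is not yet a site count, because some handles are visited repeatedly and others never. Simulate spheres with known site numbers N, binding rate k_on × c and the probe's off-rate. Invert the resulting relation to assign N to every sphere, with N ≈ E/n as an approximate check.

A sound estimate survives halving the movie or altering the concentration, and noncomplementary spheres should produce far fewer events. Present the distribution as origami-equivalent accessible sites, since the on-rate is taken from DNA origami. Slower binding on the brush would reduce the estimate proportionally and escape these controls, so subsequent models must retain the same rate. The procedure is established up to about 2,000 sites per μm² and does not determine total attached DNA.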